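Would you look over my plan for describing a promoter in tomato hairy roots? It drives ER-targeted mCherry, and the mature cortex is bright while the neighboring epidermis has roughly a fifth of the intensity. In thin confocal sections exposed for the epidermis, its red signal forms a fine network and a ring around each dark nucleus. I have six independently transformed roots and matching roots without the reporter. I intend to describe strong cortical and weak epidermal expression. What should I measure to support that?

Calling this promoter cortex-specific on a quick look would discard real epidermal signal. Your proposed description fits the images.

A dim layer can mislead when an ER-targeted construct also yields free mCherry that enters neighboring cells through plasmodesmata. That protein fills the nucleus and cytoplasm. Your epidermal cells have dark nuclei surrounded by rings and a network, so their fluorescence is in the ER, where protein generally stays in the cell that made it. You can proceed with routine quantification.

Outline cells of both layers at matched positions along each root, using unsaturated images taken with the same settings. Measure their mean intensities and subtract the corresponding layer's background from the roots without the reporter. Calculate one epidermis-to-cortex ratio per root, then show all six values and their spread.

Present the ratio as relative reporter abundance, since protein persistence and cell geometry also affect brightness. Include one of your epidermal close-ups in the figure, and report strong expression in the cortex with weaker expression in the epidermis.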